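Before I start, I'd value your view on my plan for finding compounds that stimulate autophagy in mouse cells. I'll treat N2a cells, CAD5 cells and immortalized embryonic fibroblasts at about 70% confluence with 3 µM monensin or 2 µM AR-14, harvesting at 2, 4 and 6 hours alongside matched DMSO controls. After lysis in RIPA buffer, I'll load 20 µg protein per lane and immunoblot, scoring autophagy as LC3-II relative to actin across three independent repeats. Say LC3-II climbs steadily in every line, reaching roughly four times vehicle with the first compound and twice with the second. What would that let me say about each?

I first have to ask what sets the LC3-II level. It is made when LC3 is attached to membranes and lost largely when autophagosomes are digested in lysosomes, so it rises with either faster formation or slower disposal. Could a disposal block alone give fourfold in six hours? With turnover on a scale of hours, it easily could.

For monensin, that is what I would expect. It exchanges sodium for protons across membranes, and at micromolar concentrations it raises lysosomal pH and impairs degradation. It also drives LC3 lipidation onto single endolysosomal membranes, producing LC3-II without new autophagosomes. Both effects would give a steady climb in all three lines, so agreement between them wouldn't help me distinguish these from stimulation.

AR-14 is related to AR-12, which is regarded as an autophagy inducer, so real stimulation is plausible there. However, a partial block could also double LC3-II, and this blot would look the same either way.

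I would therefore say only that both compounds increase LC3-II. Monensin's larger signal most likely reflects blocked degradation plus non-canonical lipidation, so ranking it as the stronger stimulator would mislead you, while AR-14 remains an unproven candidate. Before starting, I would add vehicle and each compound with and without a saturating dose of bafilomycin A1, roughly 100 nM for the last two hours, with Torin 1 or starvation as a positive control. A true inducer should widen the gap between the lanes with and without bafilomycin, whereas a blocker should narrow it. Because bafilomycin also suppresses monensin's single-membrane lipidation, I would confirm with p62 turnover and an mCherry-GFP-LC3 reporter, where increased flux gives more red-only puncta and monensin should give mainly yellow ones.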